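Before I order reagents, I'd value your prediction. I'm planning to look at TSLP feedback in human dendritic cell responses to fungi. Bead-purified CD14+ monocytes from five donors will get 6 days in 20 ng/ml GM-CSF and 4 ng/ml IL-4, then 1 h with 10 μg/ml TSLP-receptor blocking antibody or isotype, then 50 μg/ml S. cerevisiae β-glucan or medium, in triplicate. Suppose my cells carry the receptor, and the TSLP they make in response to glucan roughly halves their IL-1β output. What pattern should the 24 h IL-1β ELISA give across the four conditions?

If TSLP halves IL-1β output, blocking its receptor should roughly double it, but only where there is something to release from inhibition. Glucan provides both the stimulus for IL-1β and the TSLP that restrains it, while cells in medium should make very little of either. The antibody goes on an hour ahead, so it will be in place before any TSLP appears, and 10 μg/ml is a usual blocking concentration.

I do wonder whether six days in GM-CSF and IL-4 could give these cells a TSLP response that dendritic cells in the body lack. Would that alter the prediction, though? It would matter if you were extending the finding to blood or tissue DCs, but you're asking about these cultures, and we've already supposed that they carry the receptor and respond to their own TSLP. All four conditions also share the same differentiation, so it can't open a gap between blocker and isotype by itself.

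So I expect medium plus isotype and medium plus blocker both to sit at or near the detection limit. Glucan plus isotype should give a clear rise, and glucan plus blocker should be highest, at about twice that level, or a little less if blockade is incomplete. Absolute amounts may vary severalfold between donors, so average the triplicates and compare within each donor, where the roughly twofold ratio should show most clearly.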